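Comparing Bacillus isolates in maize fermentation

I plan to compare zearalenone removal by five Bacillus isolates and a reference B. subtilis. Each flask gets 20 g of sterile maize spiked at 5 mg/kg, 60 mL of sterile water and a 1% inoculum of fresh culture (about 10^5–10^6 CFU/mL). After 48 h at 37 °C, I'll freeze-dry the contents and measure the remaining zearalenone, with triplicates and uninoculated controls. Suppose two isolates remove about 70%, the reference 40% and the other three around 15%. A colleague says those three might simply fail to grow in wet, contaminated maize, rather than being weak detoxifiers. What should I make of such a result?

I first ask whether those three isolates have any reason not to grow. Sterile maize in three parts water offers starch, protein and some free sugars, with no competitors, at a temperature that suits most Bacillus. The flask holds 100 µg of zearalenone, under 2 mg per liter of added water, which is far below what I'd expect to inhibit them. Even if the stated density describes the culture before dilution, reaching a dense population takes roughly 15–20 doublings, which fits comfortably within 48 h. Growth rates may differ, but outright failure of three fresh cultures seems unlikely. An endpoint plate count before freeze-drying would check it cheaply.

Then I wonder what the uninoculated controls fail to cancel. They cover binding to maize and processing losses, but they don't ferment. Inoculated flasks lose dry matter, which concentrates the remaining zearalenone per gram. A rough 10% loss would make a true 24% removal look like 15%, and 73% look like 70%. That cannot close the gaps here, and weighing the dried contents lets me calculate the amount per flask.

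Could the apparent removal be binding to cells, which the controls also lack? I'm drying the whole contents, so the cells stay in the sample, and a normal organic solvent extraction should recover most adsorbed zearalenone. Extraction would have to fail badly, and only for certain strains, to mimic 70% against 15%.

I'd take the ranking at face value: two isolates outperform the reference, and the other three are weak removers in this fermentation, most likely despite growing. I'd advance the best two. The result measures loss of the parent compound under these conditions, so I'd identify the products or test residual estrogenic activity before calling it detoxification.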